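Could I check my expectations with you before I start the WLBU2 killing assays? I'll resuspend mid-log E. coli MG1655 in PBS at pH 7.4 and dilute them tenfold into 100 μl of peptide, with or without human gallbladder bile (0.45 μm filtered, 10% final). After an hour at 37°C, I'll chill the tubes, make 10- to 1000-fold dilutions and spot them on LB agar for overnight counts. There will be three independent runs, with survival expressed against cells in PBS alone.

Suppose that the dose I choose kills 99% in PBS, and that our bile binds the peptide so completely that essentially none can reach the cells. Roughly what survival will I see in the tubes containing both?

You should see roughly 100% survival, compared with 1% for peptide in PBS. If essentially no peptide reaches the cells, they are in effect just spending an hour in 10% bile.

That makes me ask whether the bile itself would move the count. A tenfold dilution of gallbladder bile gives very roughly 5–20 mM bile salts, which would harm many bacteria. But MG1655 is an enteric organism with an effective outer membrane barrier and efflux pumps, and E. coli grows routinely on bile-containing media, so I would expect little killing. Could it grow instead? Bile supplies some nutrients, but an hour after a shift into PBS allows perhaps one doubling at most, which is small beside a hundredfold rescue. The dilutions before plating lower both the bile and the peptide, so I wouldn't expect much further killing on the agar either.

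So expect counts close to those in PBS alone, within about twofold given the scatter of spot plating. That amounts to the loss of essentially the whole two-log kill.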